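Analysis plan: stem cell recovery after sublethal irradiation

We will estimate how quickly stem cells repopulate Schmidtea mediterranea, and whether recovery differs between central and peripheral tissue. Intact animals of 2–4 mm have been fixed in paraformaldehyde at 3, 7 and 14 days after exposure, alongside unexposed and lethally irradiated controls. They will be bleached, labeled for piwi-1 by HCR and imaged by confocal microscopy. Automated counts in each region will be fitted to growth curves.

Dim central cells would masquerade as poor recovery. Bleached animals will therefore receive DEEP-Clear S1 for 30 minutes at 37°C, which improves both deep labeling and brightness. Proteinase K will be omitted because it mainly aids penetration and adds nothing to S1. Four 30-minute probe washes will be done at room temperature, for roughly threefold more signal than at 37°C, with specificity checked in lethally irradiated and no-probe animals. We will mount in ProLong Glass, since Scale S4 extinguishes the fluorescence. Brighter staining does not prove accurate counting, so automated and manual counts must agree in deep planes before curves are fitted.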